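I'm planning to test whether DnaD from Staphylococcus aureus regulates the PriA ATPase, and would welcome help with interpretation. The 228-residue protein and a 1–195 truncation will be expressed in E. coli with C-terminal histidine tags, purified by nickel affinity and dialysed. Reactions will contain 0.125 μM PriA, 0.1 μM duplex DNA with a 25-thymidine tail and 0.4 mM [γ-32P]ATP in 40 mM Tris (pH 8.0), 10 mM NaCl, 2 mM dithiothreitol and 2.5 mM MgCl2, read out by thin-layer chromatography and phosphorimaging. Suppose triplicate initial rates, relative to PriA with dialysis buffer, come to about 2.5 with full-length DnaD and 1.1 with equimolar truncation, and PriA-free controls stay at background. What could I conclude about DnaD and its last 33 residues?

Thin-layer chromatography separates released phosphate from ATP, so the assay counts hydrolysis by anything in the tube. That matters with a single nickel step, which can carry over E. coli ATPases. To explain your result, however, a contaminant in the DnaD preparation would have to supply one and a half times PriA's own activity. That would be obvious in PriA-free reactions containing DnaD and DNA, and yours stay at background. The buffer control accounts for what dialysis contributes, and both proteins carry the same tag.

Provided the triplicates agree reasonably, you could conclude that DnaD stimulates PriA's ATPase about 2.5-fold under these conditions, and that residues 196–228 are needed for nearly all of that effect. The increase over PriA alone falls from 150% to 10%, a loss of roughly nine-tenths, and 1.1 may be indistinguishable from no stimulation.

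Whether those residues contact PriA, help bind DNA or maintain DnaD's active structure is the next question. Comparing the two proteins in binding and folding assays would address it.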